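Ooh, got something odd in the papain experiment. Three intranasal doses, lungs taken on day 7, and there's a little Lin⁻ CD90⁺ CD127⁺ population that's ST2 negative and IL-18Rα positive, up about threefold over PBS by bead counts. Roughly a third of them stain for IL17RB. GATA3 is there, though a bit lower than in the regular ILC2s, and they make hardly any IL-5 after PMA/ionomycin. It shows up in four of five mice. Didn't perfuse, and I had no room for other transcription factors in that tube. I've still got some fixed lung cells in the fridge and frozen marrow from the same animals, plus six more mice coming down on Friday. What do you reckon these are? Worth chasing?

Yes, chase them. My bet is immature ILCs resembling the IL-18Rα⁺ ST2⁻ lung progenitors described by Ghaedi and by Zeis in 2020, with the IL17RB⁺ third heading towards ILC2. Staining should separate the candidates:

- Progenitors should be TCF-1 high and lack RORγt and T-bet.
- ILC3s or ILC1s, the main alternatives, also carry IL-18Rα but express RORγt or T-bet, respectively.
- Stray T cells should show up with CD5, TCRβ and TCRγδ.

Activated ILC2s that have lost ST2 fit less well, given the poor IL-5.

Stain the fixed cells now for those three factors and Ki-67. That should work if they were fixed in Foxp3 buffer, but distrust negatives after plain PFA.

On Friday, inject 2 to 3 µg of fluorescent anti-CD45 intravenously three minutes before culling, if your protocol allows, because yours could be blood cells. Otherwise, perfuse and run blood alongside. Include PBS controls, and skip stimulation to make room for the transcription factors. Save the marrow until you know what to look for.

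If they're extravascular and look like progenitors, sort IL17RB⁺ and IL17RB⁻ cells from pooled fresh lungs onto OP9-DL1 with IL-7 and SCF, around 20 ng/ml each, for 10 to 14 days. Getting ST2⁺ progeny that make IL-5 would make this a project.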